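Dear student,

Predicting a neuron's response to simultaneous light stimulation and whisker touch means estimating how far it falls below the two separate responses added together. In mouse cortex, well-driven cells show almost no shortfall, while other cells show a clear one. Nobody knows why, but a single average discount misrepresents both groups.

Movement researchers face something similar when estimating how people correct errors from one reach to the next. The opening trials are dominated by learning the task, and including them lowers the rate obtained for practised performance. These cases share only their arithmetic: one summary is made to speak for parts that disagree.

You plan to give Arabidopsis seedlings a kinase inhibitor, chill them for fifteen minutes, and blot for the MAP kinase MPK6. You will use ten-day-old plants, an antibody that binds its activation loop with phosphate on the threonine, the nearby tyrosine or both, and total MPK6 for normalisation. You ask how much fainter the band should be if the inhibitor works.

Your band is such a summary, and its phosphorylation states correspond to the cell classes or trial phases. There is an added difficulty, because molecules can move from one class into another. Partial inhibition might leave fewer with two phosphates and more with one. I would then expect less fading than the loss of the double form warrants, perhaps none. I can't say that seedlings behave this way, but you could end up rejecting a working inhibitor.

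Please don't read a level band as insensitivity. Digest 100–200 µg of each extract, preserving the epitope with both sites, and add equal heavy standards for each form. Use your blotting antibody on beads to collect the peptides, then resolve them by their 79.97 Da mass difference. Normalise each to its standard and to total MPK6, and compare treated with control separately for the single and double forms.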